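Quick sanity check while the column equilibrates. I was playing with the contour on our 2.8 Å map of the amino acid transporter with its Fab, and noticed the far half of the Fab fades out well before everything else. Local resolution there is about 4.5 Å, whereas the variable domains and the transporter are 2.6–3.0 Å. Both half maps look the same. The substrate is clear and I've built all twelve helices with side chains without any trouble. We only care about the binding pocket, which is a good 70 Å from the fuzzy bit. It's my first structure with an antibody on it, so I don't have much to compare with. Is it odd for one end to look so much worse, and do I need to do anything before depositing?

No, that's entirely normal, and it needs no further processing. The far half is the Fab's constant domains, which swing about the flexible elbow joining them to the variable domains. Alignment follows the transporter and variable domains, so the far end gets averaged over several positions. It has no bearing on your pocket 70 Å away.

For the model, I'd leave the constant domains out if you can't place them confidently, as many deposited Fab complexes do. If their shape is clear at a lower contour, it's equally acceptable to fit them as a rigid body from a good Fab crystal structure, refine with reference restraints and let the B factors run high. Either way, give the full Fab sequence in the deposition and add a sentence to the methods saying what you did.

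Deposit the main map, both unfiltered half maps and the mask as usual, and choose the recommended contour to suit the transporter. If you keep the constant domains, expect poorer fit scores for them in the validation report, which is fine.

For figures, an unsharpened or locally filtered map will show the whole Fab better, because sharpening chosen for the 2.8 Å core makes weaker regions look fragmented. A local resolution panel in the supplement will cover any reviewer's question, so go ahead and deposit.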